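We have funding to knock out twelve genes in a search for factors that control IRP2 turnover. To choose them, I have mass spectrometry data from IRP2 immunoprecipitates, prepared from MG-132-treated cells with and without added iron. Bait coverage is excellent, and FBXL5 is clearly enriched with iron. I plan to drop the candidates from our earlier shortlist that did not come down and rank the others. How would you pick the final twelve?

Keep the missing candidates for now. MG-132 can weaken genuine binding while boosting the bait and another partner, so FBXL5 cannot vouch for those absences. Evidence for this is limited, but check before committing your knockouts.

Use an inhibitor-free iron time course to find an early harvest with enough IRP2 remaining. Then repeat the pull-down with and without iron, each with and without MG-132. Divide background-subtracted partner intensity by recovered IRP2. Rank candidates by iron-dependent change, keeping those that respond in either background. If only two arms are affordable, omit the drug.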